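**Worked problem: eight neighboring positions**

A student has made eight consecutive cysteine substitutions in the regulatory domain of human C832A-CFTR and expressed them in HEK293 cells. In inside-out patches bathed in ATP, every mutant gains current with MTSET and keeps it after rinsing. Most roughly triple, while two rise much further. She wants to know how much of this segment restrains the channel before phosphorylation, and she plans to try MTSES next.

She needs a ninth construct, C832A alone. MTSET can double or triple its current before or after PKA, so a wash-resistant tripling does not even establish labeling of the new cysteine. Responsive sites tend to rise nearer ten- to twentyfold.

For parent and mutants alike, she should record at least three minutes in 1 mM ATP, apply 50 µM MTSET to a plateau, and check whether more adds anything. She then rinses in ATP and adds 75 nM PKA. Leak-subtracted currents give F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after PKA).

Only positions whose F significantly exceeds the parent's count, which may leave just two. She should also report A, which avoids the noisy baseline and roughly cancels general potentiation. Alanine substitutions can then test whether the native side chains matter.

She should drop the MTSES series, because even 50 µM suppresses the parent strongly and irreversibly. Not every laboratory sees the same background behavior, so she should confirm both effects in her own parent patches.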